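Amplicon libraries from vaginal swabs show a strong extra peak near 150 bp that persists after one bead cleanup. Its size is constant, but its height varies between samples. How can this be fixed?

This is most likely adapter or primer dimer, which varies because swabs with little bacterial DNA produce more of it. A strong peak often survives one cleanup.

For existing libraries, repeat the cleanup at 0.7–0.8× beads, assuming your product is about 450 bp or longer, and try one library first. Mix the beads well and measure the sample volume, since evaporation raises the effective ratio. If the peak persists, pool according to the target peak's molarity and gel purify the pool. Aim for under about 0.5% dimer, because short fragments cluster preferentially, and requantify before loading.

To find the source, run the no-template control and a few products from each PCR stage. The same peak in the control confirms dimer. If it starts in the first PCR, use a hot-start polymerase, reduce primers to about 0.2 µM and clean up before indexing. If it appears only after indexing, reduce the index primers and use about eight cycles. Give weak samples more template, unless a 1:10 dilution amplifies better, which indicates inhibition.

If the peak is absent from the control and strongest in samples rich in human DNA, suspect off-target host amplification. The same size selection will remove it, and an annealing gradient should help prevent it.

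Keep your blanks in the sequencing pool, as the samples with the most dimer are often the most vulnerable to contamination.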